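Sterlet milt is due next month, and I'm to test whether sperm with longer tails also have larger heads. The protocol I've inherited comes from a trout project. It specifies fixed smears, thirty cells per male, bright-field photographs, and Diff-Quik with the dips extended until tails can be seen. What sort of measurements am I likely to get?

The stopping rule watches only one of the two things I must measure. When a treatment is prolonged until a faint feature appears, the rest of the specimen takes the extra exposure too, and may change shape unnoticed.

I'd be watching the tails while the heads sat in the dye. My suspicion is that heads will measure too large and tails will still be hard to follow. If different slides get different times, I might even create a correlation, with the longer dips giving both bigger heads and more visible tail.

I don't know that sterlet respond this way. Russian sturgeon heads, however, swell in Diff-Quik despite fixation, and in plain eosin, through an unknown mechanism. No tested timing gives that species both an undistorted head and a clear tail, whereas Spermac does, with measurements close to electron microscopy values.

So I'll try Spermac first, using 5 minutes of fixative, 15 minutes of drying at 37 °C, and A, B and C for 1 minute apiece, each followed by tap water. I'll process the full set only if the tails are distinct and the heads agree with unstained sterlet cells.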